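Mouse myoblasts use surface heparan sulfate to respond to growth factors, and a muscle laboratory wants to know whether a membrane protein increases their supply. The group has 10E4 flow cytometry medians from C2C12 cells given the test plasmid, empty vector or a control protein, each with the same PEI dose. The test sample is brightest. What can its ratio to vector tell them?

Measure the ratio again with a reagent, such as Lipofectamine, after verifying that its empty-vector sample stains like untreated cells. The reason follows from how the signal arises.

Let U be the background-subtracted median of untreated cells, and let the protein multiply resting heparan sulfate by a. PEI promotes proteoglycan uptake, leaving a fraction f with vector and g with the protein. The readings are Uf and Uag, so R(PEI) = ag/f.

Equal doses do not make g equal f. A protective protein gives g > f, so R exceeds one even when a = 1. An inert control protein reads Uf and exposes nothing.

With a lipid that causes no loss, R(lipid) = a. Given similar surface expression, log R(PEI) − log R(lipid) = log(g/f). Estimate this with a confidence interval across independent transfections, harvesting each set together without trypsin.

Test readings above U with both reagents support a true increase. A PEI-only climb toward U suggests protection. Evidence for protection comes from a single protein in another cell line, so measure f in myoblasts as PEI vector / untreated.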